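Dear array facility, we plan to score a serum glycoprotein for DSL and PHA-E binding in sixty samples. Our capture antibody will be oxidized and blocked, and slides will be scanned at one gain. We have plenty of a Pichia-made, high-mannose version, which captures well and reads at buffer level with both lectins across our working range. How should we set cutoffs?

The antibody's own sugars would be most people's concern, but you are blocking those. What caught our eye is a candidate negative that carries different material in place of the target. If a probe recognises that material, the threshold climbs and real positives disappear.

High-mannose yeast protein can do this with ECL, GSL-1 and EEL, sometimes outscoring galactosylated protein on the first two. Experience varies between labs, so it needs checking lectin by lectin. The trouble requires actual binding, though, and your material gives none with the two lectins you'll use. That check is already done.

Go ahead with the yeast protein as your negative. Run replicate wells at capture comparable to the serum samples, and set each lectin's cutoff at their mean plus three standard deviations.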